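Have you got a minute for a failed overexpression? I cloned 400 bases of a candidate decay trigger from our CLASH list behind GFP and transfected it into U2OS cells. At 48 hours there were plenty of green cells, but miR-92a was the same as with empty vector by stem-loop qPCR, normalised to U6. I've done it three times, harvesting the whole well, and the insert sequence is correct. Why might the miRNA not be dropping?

My best bet is that untransfected cells mask the drop. In order, I'd check these:

1. Whole-well harvesting dilutes the effect. With 40% transfected, a 50% drop becomes 20%, within qPCR noise. Sort the brightest 20% from both transfections, or use selected lentiviral pools.

2. The candidate may be an ordinary target, especially if picked by read count. Check for conserved seed and extensive 3' pairing with central mismatches, and rank your list by 3' pairing energy alone. That ranking isn't always reliable, so check that known triggers score well. Run the NREP site against miR-29b as a positive control.

3. The assay may hide the loss by detecting miR-92b or trimmed forms. Normalise to miR-16 and let-7a, and confirm by small RNA sequencing.

Sort first, at 72 hours, including a seed-mutant construct. If NREP works and yours doesn't, delete the endogenous site in your CLASH cells or try the next candidate.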